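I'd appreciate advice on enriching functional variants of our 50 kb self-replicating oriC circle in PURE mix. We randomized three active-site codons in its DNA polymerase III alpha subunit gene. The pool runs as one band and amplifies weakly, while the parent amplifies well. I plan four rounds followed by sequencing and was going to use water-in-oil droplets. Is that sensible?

Go ahead with droplets, loading about one circle per ten droplets and re-encapsulating each round. Bulk propagation with 8% dextran is worth trying when a uniform, functional circle is threatened by shortened copies that arise during the reaction, probably by breakage and religation. Your randomization has already put inactive variants in the pool, so preventing new deletions cannot solve the problem. In bulk, they would be copied by their neighbors' polymerase. Compartments tie each variant's amplification to its own enzyme. Rank variants by final read frequency divided by starting frequency.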